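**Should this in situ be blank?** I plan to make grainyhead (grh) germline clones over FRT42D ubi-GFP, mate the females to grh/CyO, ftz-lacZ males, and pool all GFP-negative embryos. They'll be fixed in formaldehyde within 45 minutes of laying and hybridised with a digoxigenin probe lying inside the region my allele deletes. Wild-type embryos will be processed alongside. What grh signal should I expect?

**Best answer:** Standard tool chromosomes don't always behave as labelled in a new background, and their quirks can be mistaken for biology. The common 2R ovoD is lethal over grh, probably because it disrupts the gene, but your GFP scheme avoids it. Your ftz-lacZ balancer may also go undetected without maternal grh, making embryos with a good paternal copy look like zygotic nulls.

That misleads only when the answer depends on which paternal chromosome arrived. Your embryos will be in early cleavage, before zygotic grh transcription, so both classes contain only the mother's grh RNA, which lacks your probe's target.

Expect background staining in the clone embryos and maternal signal in the controls. Pool them as planned, without genotyping.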